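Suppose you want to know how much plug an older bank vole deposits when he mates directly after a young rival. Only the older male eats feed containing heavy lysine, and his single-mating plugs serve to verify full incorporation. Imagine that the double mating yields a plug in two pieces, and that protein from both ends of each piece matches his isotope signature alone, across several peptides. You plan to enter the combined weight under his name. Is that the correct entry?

Assigning mass after a double mating goes wrong when material from the first male remains in the plug. If such a plug splits, its cervical piece contains protein from both animals and its rear piece contains only the second male's. A plug can also be mixed without splitting. Neither position nor appearance therefore establishes ownership, and a confirmed mixed plug leaves both males without an individual mass for that trial.

In this example, ownership rests on the protein itself. Both ends of both pieces match the older male alone, including the cervical piece, where a rival's contribution would be expected. Agreement among peptides guards against one misleading signal. The outcome is also the common one: when bank voles ejaculate once each in quick succession and the plug is collected at once, about three plugs in four contain only second-male material.

There is consequently no reason to discard the observation or substitute an indirect index of size. Add the weights of the two pieces, taken before sampling, and record the total for the older male.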